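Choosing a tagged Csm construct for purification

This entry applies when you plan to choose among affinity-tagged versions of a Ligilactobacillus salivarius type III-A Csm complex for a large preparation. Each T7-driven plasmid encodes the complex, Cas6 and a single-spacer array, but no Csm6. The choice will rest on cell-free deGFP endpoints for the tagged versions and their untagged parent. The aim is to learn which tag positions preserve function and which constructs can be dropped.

Compare the constructs with all plasmids added together, and drop none as inactive until you have tried both that schedule and pre-expression.

1. Leave out the assembly period in the first screen. Although it seems fair to give tagged subunits extra time, three hours of pre-expression at 29°C can erase repression by these complexes without Csm6. A harmless tag could take the blame. The cause is unknown, and the effect is established for only one guide and extract.

2. Select a guide using the untagged parent. Try several positions, including early transcript sites lacking an anti-tag, a flank that pairs with the repeat-derived end of the crRNA. A poor guide would make every construct look dead. Include a template-strand guide to check RNA specificity.

3. Combine 1 nM construct, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG in a 12 µL reaction. Give each construct its own nontargeting partner, since expression burden may differ.

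4. Load two 5 µL wells per reaction and record for 16 hours at 29°C. Subtract a mix-only blank from all endpoints to remove background, then divide each targeting value by its partner's.

5. Retest apparent failures with the best guide and the nontargeting guide under both schedules. Use triplicates and a single lot of mix, so that lot differences cannot pass for timing effects.

6. Examine raw fluorescence, because a ratio against a collapsed control means little. If preincubation flattens the nontargeting signal, try a shorter wait or fresh mix first.

7. Run Csm-free and catalytically dead controls for the finalists, because dimming alone does not establish cleavage.

8. Where neither schedule works, try further guides and measure RNA cleavage directly before recording a construct as inactive. Take forward a tagged version whose controlled repression is close to the parent's.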